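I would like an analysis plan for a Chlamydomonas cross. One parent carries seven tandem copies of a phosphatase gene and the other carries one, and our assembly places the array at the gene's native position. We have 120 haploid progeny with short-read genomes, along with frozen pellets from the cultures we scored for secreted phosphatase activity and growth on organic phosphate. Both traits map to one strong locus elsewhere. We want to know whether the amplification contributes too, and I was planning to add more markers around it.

Count the copies in all 120 progeny and test that count against each trait within each genotype at the strong locus. Extra markers would only sharpen your picture of ancestry. An array can gain or lose units within one cross while its flanks stay intact, so progeny labeled as amplified may carry few copies. There is too little evidence to predict whether yours does this, so check as follows.

1. Run quantitative PCR on the frozen pellets against a single-copy reference. If your reads came from those cultures, you can instead divide mean deduplicated depth across the repeat unit by that of single-copy flanks.

2. Plot copies by flanking haplotype and calculate f = (difference between class means)/(7 − 1). Assuming linearity, the sample a scan requires grows as 1/f², or about ninefold if a third of the difference remains. Counts are culture averages, so also look for variation among sister clones and parental long reads spanning the array. If progeny match their parental counts, your scan already tests the average effect adequately.

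3. Tabulate copies against the strong locus's alleles. Phenotype every available combination, and note which are too sparse to judge.

4. Code that locus as 0 or 1 and fit trait = a + b × copies + c × genotype + d × copies × genotype. Report the slopes b and b + d with confidence intervals. Analyze activity and growth separately, since they may respond in different backgrounds. Refit with copies as categories to detect a plateau.

5. Repeat using only progeny with the seven-copy parent's haplotype, which separates dosage from linked variants.

6. Compare otherwise identical clones with different counts, recounting during the assay. Include a single-copy clone in the responsive background, because the effect may saturate early.

Conclude that the amplification contributes little only if these tests rule out an effect large enough to matter.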